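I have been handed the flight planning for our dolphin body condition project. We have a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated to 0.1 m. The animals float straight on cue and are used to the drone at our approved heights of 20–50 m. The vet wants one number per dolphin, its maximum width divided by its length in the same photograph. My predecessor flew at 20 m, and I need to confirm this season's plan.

Does height error reach my result? If I needed lengths in metres, I would start near 45 m, because laser error over water can be several times its rating and matters most low down. But width and length in one photograph share the same scale factor, so height cancels when I divide them.

Climbing would only cost me pixels across the narrow body. I will keep 20 m, correct lens distortion, choose level animals with clear edges, and divide width in pixels by length in pixels. Separate passes will show me the repeatability.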